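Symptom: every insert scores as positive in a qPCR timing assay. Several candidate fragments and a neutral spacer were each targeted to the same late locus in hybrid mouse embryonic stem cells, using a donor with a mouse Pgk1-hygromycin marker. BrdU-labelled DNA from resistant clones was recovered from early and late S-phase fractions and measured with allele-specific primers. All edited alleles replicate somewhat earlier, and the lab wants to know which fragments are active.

**Likely cause:** The clones share a mouse PGK promoter, which can advance a late locus even when driving a short marker. Transcriptional elongation is the suspected reason. The DNA really does replicate earlier, so new primers will not help. Subtracting the spacer's shift is also unsafe, because the marker may mask a fragment's effect.

**Fix:** Rebuild the donor with human PGK, confirmed from the sequence itself. It provides hygromycin resistance and usually has no detectable effect on timing, provided its transcript is short. Retain a polyA signal and avoid directing it into a long gene. If the existing marker has flanking recombinase sites, excising it also works.

**Check:** The promoters have not been widely compared, so test the new cassette alone at this locus. For each allele, calculate log2(early/late). Subtract the unedited homolog, and then subtract the corresponding parental difference. Biological replicates should scatter around zero. Use multi-fraction Repli-seq if a small residual shift would matter. Examine allele-resolved nascent RNA for readthrough, and retest any fragment that raises transcription with the marker removed.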